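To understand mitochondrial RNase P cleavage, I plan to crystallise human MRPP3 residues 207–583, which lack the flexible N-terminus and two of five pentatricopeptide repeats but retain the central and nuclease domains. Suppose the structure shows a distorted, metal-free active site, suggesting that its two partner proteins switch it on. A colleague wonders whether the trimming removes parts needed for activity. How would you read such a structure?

Let's imagine our activation model proves wrong, although the protein was soluble, monodisperse and well refined. Working backwards, none of those checks tells us whether we crystallised something that can be switched on. Finding it inactive alone wouldn't help either, because full-length MRPP3 also needs MRPP1 and MRPP2 for efficient cleavage.

That takes us to the trimming. We have removed two of five repeats along with the flexible tail. These repeats stack into a folded domain that helps engage the tRNA and the partner complex, positioning the nuclease for cleavage. Losing that much is quite likely to impair partner-dependent activity, even with every catalytic residue present. Whether it also distorts the distant active site is less certain, but a disabled fragment and a resting enzyme could look alike.

The crystal conditions could mislead us too. Low pH, chelating buffer or too little magnesium can empty an aspartate-rich site, and lattice contacts can rearrange its loops. We should inspect those contacts and try magnesium or manganese soaks, although neither addresses the deletion.

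So your colleague's concern holds. We would read this as a nonproductive conformation of a fragment that may well stay inactive with its partners, leaving the switch unproven. Before crystallising, we should compare 207–583 with full-length mature MRPP3 in pre-tRNA cleavage, with magnesium, both with and without MRPP1 and MRPP2. If the partners restore activity, the model becomes credible. If not, we need a longer, active construct retaining all five repeats, ideally compared with the substrate-bound complex.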